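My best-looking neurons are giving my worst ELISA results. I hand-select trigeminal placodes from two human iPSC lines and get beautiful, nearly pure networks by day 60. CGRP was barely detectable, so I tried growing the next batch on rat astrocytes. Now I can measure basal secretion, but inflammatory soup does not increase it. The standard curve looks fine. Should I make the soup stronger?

Change the passage first. Hand-selection removes the flat cells bordering each placode, and these appear necessary for peptidergic neurons that respond to soup. Astrocytes bring back basal CGRP without restoring that response.

Start again, and harvest all the cells with Accutase near day 15. Replate the unsorted mixture on Matrigel at 200,000 cells/cm², feeding with medium containing 2 µM forskolin. The wells will look messier, but from day 55 your existing soup should raise release a few times above vehicle. Experience with this method is limited, so verify it in both lines.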